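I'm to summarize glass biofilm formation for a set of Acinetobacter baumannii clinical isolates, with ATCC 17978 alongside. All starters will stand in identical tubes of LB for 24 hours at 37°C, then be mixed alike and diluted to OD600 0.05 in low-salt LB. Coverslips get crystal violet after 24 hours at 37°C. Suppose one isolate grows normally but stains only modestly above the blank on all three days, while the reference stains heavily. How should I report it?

The usual approach is to match starting densities and rank strains by staining, and its flaw is that matching density doesn't cancel differences in starter handling. A shaken A. baumannii starter gives much less biofilm on glass than a static one, so a strain can look weak just from the way it was prepared.

That doesn't apply here. Every starter stands still, in the same medium and type of tube, for the same time. There is no shaken culture to blame, and the ordinary comparison is sound. Clinical isolates can remain well below the reference strain even from static starters, so a low value is no surprise. The heavy reference staining also tells me that the assay is working.

I'll subtract each day's blank, average the replicate coverslips, and divide the isolate's value by that day's reference value. I'll present the three daily ratios with their mean and spread, and state the growth conditions. I'll report the isolate as forming less 24-hour biofilm on glass than the reference in this assay.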